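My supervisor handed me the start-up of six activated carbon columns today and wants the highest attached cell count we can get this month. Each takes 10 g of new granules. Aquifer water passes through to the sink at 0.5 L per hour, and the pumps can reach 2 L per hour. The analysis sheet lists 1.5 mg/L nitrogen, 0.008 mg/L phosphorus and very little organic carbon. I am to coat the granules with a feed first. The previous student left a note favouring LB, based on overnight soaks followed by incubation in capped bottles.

Before I trust that note, I need to know what ran out in the bottles. It was probably phosphorus, which LB provides and sugar lacks. My columns keep receiving water, so I should judge them by total delivery: concentration × flow × time ÷ dry mass.

At the present setting, eight days gives 9.6 L per gram. That means 14 mg nitrogen but only 0.077 mg phosphorus. For 10 mg substrate carbon, a 100:10:1 molar ratio suggests I need 1.2 mg nitrogen and 0.26 mg phosphorus. That demand is probably high, but I would rather close the gap. At 1.8 L per hour I get about 0.28 mg phosphorus, so I will turn the pumps up.

Now sucrose makes sense. It will stay on the granules while the minerals come to it, and could give me severalfold more biofilm than LB. I will skip glucose, about half of which could wash off, and acetate, which barely sticks.

For each sucrose column, I will shake the carbon in 500 mL of sterile 0.48 g/L solution for 24 hours at room temperature. The decrease in dissolved organic carbon concentration, times 0.5 L, divided by 10 g, should be near 10 mg per gram. After a quick rinse I will pack it and let the aquifer water provide the inoculum, with no recirculation.

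The ranking is not established for many waters, and my phosphorus is marginal, so two columns get sucrose, two get LB and two stay unloaded. I will sample on days four, eight and sixteen, expecting a peak around eight. Every sample gets the same sonication, since recovery is partial, followed by flow cytometry and normalisation to dry weight.

I must also tell my supervisor that this will be a young, low-diversity biofilm, probably sparser than a mature filter's, and that its lead will vanish in about two months.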